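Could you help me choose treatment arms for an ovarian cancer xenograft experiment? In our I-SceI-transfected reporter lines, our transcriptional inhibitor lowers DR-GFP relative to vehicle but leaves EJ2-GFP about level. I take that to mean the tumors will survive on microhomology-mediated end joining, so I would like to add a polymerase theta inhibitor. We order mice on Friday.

Hold the order until you have treated both lines with drug and vehicle without I-SceI, keeping your original exposure. Your rationale depends on end joining being spared, yet drug-induced GFP could be disguising a pathway you already inhibit. This is not known to be common, so check it.

If background stays level, your reading is reasonable. If it grows appreciably relative to the induced signal, measure repair again with linearized, non-replicating plasmids, corrected against intact plasmids under each treatment. Inhibition there would justify reconsidering the combination, although it cannot prove inhibition in chromosomes.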